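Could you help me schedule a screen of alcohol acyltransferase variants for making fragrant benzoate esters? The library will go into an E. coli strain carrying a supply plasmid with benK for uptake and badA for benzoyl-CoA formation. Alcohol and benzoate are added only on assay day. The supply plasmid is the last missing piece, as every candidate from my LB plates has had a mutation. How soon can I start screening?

Schedule the screen after rebuilding the supply plasmid, because more colony picking is unlikely to help. Leaky expression and trace aromatics in LB are probably locking CoA into benzoyl-CoA, although that explanation is unproven.

Assemble benK and badA together with biphenyl synthase, which frees CoA using the host's malonyl-CoA. Even slow turnover can offset trace formation, making the bigger plasmid easier to recover. Your acyltransferases are unreliable protection because their alcohol arrives only on assay day. Confirm uptake and activation in the new clone, and then introduce the library.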